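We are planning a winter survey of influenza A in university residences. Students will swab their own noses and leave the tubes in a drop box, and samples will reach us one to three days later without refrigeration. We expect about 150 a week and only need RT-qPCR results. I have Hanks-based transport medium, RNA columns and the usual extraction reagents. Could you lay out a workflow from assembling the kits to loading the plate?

Have the swabs go straight into water that already contains proteinase K. Nasal fluid carries RNases, and Hanks medium leaves them free to work in the drop box. Digestion on arrival cannot restore lost RNA, and adding enzyme then means uncapping infectious samples. Dilute proteinase K keeps well enough in plain water to go out with the kits.

1. For each tube, combine 20 µL of 20 mg/mL proteinase K with 980 µL of nuclease-free water, giving 0.4 mg/mL. Leave out buffers and additives.
2. Date the tubes, store them at room temperature or 4°C, and use them within about two weeks.
3. Tell students to swab first, put the swab in the liquid and close the cap. Process samples within three days.
4. Heat the unopened tubes at 37°C for 30 minutes, then at 75°C for 30 minutes. Handle them as infectious until inactivation is validated for influenza with your tubes and heater.
5. Purify the RNA on your columns for best sensitivity, then run RT-qPCR. Alternatively, confirm that the protease is inactive and use the heated liquid as up to two-thirds of the reaction, accepting a Cq two to three cycles later.

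The support for this approach is limited, comes from SARS-CoV-2 and does not cover hot or longer journeys, so make three checks before launch.

First, digest BSA for an hour with dilutions of stored and fresh enzyme. Both should clear the 66 kDa gel band similarly.

Second, spike intact control virus at two levels, one near your detection limit, into fresh and aged tubes, with and without pooled nasal fluid. Hold them for zero, one and three days at your worst transit temperature. Extract them beside a reference in commercial RNA stabilizer, and estimate fold loss as 2^ΔCq, assuming ideal efficiency.

Finally, compare paired student swabs against an established collection method before reporting results.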